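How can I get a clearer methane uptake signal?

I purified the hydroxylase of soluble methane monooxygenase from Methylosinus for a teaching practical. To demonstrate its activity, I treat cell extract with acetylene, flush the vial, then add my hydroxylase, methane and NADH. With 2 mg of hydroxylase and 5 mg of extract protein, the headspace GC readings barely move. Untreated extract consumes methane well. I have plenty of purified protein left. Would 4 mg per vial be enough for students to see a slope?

Best answer: Try 0.5 mg instead. The hydroxylase needs the extract's reductase and regulatory protein B, and adding hydroxylase supplies neither. An excess can actually reduce methane consumption, probably by spreading scarce partners among incomplete complexes. You are at 0.4 mg per mg of extract protein, and 0.25 can be too much.

Calculate the starting mass as 0.1 × extract protein mass, then bracket it. For your 5 mg of extract protein, that means vials with 0.125, 0.25, 0.5 and 1 mg. The guideline is borrowed from a single related enzyme and its mechanism is unproven, so run the whole series.

Alongside it, run buffer, acetylene-treated extract alone, mock-treated extract, and mock-treated extract plus 1 mg of hydroxylase. The last pair tells you whether your preparation suppresses a working system. Subtract the acetylene-treated background and give the class a dose at which uptake still increases proportionally.

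If the slope remains too shallow, add purified protein B equimolar with the hydroxylase, keeping the extract as your reductase source. Only if that also fails should you move on to checking for missing iron or γ subunit.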